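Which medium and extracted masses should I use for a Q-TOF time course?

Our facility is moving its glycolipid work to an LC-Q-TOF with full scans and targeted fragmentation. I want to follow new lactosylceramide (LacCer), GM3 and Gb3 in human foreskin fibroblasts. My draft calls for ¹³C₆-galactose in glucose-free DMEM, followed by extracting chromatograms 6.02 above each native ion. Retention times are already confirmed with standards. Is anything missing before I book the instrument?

That draft could make active cells look as though they barely synthesize these lipids, because it loses signal in both the dish and the data processing.

Fix the medium first, since reprocessing cannot recover lipid that was never made. Although dilution arguments favor withdrawing glucose, labeling is reportedly much better at 25 mM than in either glucose-free or low-glucose DMEM. The untested explanation is that galactose has its own route to UDP-galactose, while the cells still depend on glucose for energy and lipid building blocks.

Then widen the mass list. UDP-galactose epimerizes to UDP-glucose, allowing both hexoses of LacCer and GM3 to become labeled. Even with abundant glucose, counting only M+6 can leave you more than threefold too low on any analyzer.

1. Put roughly 100,000 cells in each well of a 12-well plate.
2. A day later, change to fresh growth medium containing 25 mM glucose and 2.5 mM labeled galactose. Do not starve the cells.
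3. Harvest at 8, 16, 24 and 36 hours. Add internal standards and extract the equivalent of 30–50 µg of protein.
4. Calculate singly charged targets as native m/z + 6.02 × n. Use n = 1 for hexosylceramide, 1 and 2 for LacCer and GM3, and 1 through 3 for Gb3. Amino sugars take up little label and can wait.
5. Add labeled LacCer, GM3 and Gb3 together to assess flow through LacCer synthase. Any comparison between lines needs several controls harvested at matching times.
6. Verify that labeled product accumulates and that M+12 dominates labeled LacCer and GM3.

The medium advice has only qualitative support. To test it, hold tracer constant for 24 hours at 0, 5 and 25 mM glucose, then examine both fractional labeling and labeled amount per milligram of protein. Do not predilute the restricted samples, which will probably be weakest. Absolute flux would also require measuring precursor enrichment.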